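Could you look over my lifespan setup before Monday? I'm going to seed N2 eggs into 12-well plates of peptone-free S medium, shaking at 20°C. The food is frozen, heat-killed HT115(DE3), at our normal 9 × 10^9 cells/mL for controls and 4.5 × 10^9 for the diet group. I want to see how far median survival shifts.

Delay the diet until adulthood. Halving this food can leave larvae arrested as dauers, so your survival curve might not describe adult aging at all. Live bacteria allow much deeper dilution. This comes from hands-on culturing, not a documented curve, but plan around it.

If you ever need restriction from hatching, first check that eggs mature on the half ration of that batch. On Monday, start everything at 9 × 10^9 cells/mL. Confirm adulthood around 72 hours, wash, and move half the worms to 4.5 × 10^9, keeping the rest as fully fed controls.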